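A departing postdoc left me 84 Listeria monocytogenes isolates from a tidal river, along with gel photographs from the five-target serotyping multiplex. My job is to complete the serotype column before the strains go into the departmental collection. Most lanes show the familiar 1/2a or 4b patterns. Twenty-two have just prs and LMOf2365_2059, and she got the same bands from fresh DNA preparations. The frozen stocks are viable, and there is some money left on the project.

It is tempting to type 1/2b twenty-two times, but her repeats only establish which markers are present. Two other inhabitants of surface water share this profile: the 4b clone ST782, which is missing LMOf2365_1900, and 1/2a strains in which lmo0737 is gone and LMOf2365_2059 has been acquired. Copying from the key could leave wrong labels in the freezer for years.

I will split the column into PCR profile, final serotype and supporting method. The remaining money should go to genomes for the twenty-two, which I will compare with serotyped references using core-genome multilocus sequence typing. An in silico PCR would merely reproduce her photographs. I expect real 1/2b isolates to sit beside 1/2b references in lineage I, any ST782 to sit in clonal complex 2 of that same lineage, and any 1/2a to fall in lineage II. Complete O and H serology on revived stocks would also settle it.

There is no dependable general error rate, so I will calculate ours as isolates reassigned divided by isolates of this profile independently checked.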